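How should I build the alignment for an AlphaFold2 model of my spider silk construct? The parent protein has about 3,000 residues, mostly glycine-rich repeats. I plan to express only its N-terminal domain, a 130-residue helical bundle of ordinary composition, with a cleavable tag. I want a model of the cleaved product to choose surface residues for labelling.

Best answer. Silk brings to mind queries dominated by a few amino acids. Searches can leave those stretches nearly unaligned, probably by suppressing biased matches, and the predictor then tends to return coil. In a repeat-containing silk fragment, that can hide a candidate fold and justify a slower Jackhmmer search.

But this requires low-complexity sequence in the query, and yours has none. The repeats belong to the parent protein, which the search will never see.

Use ColabFold's default MMseqs2 alignment. Paste in the sequence of the cleaved domain, generate five models, inspect pLDDT as usual, and choose exposed residues in the confidently predicted helices.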